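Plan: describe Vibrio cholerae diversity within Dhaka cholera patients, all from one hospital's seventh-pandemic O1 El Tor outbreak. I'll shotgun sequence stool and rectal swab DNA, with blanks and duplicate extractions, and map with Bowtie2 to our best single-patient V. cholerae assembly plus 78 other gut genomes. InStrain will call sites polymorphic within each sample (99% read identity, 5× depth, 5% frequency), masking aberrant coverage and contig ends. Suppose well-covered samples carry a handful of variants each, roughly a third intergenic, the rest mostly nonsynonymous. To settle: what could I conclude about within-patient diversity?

Consider what one of these bacteria has been through. It descends from the cells that survived the stomach, and its lineage has spent hours to days dividing in the small intestine. With roughly one mutation per thousand genome replications, most of its neighbours are identical to it, and a new allele needs an early origin or a strong advantage to reach 5%. Once shed into stool or onto a swab, it cools and changes its gene expression within minutes, but its sequence stays put. Ordinary handling allows too few divisions to reshape allele frequencies much, and you have no culture step to select among cells.

Its DNA is then fragmented and aligned to another patient's strain. Could that mismatch create false variants, especially between genes? It would take differences approaching 1% locally to trouble your filter. Seventh-pandemic strains from one outbreak typically differ by a few to perhaps a hundred or so substitutions across 4 Mb, so nearly every read meets an identical reference. Fixed differences also appear as consensus changes, which aren't within-sample polymorphisms. Repeats and variable mobile elements could cause local errors, but your masking and competitive mapping address much of that, and a quick look at so few sites is enough.

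The intergenic third does exceed the roughly 12% of the genome that is noncoding, but it amounts to one or two calls per patient and is weak evidence of anything. Likewise, about three quarters of random coding substitutions are nonsynonymous, so that majority needs no selective explanation.

You can conclude that well-covered patients carry nearly clonal populations with a few variants above 5%, consistent with a single infecting strain and limited diversification. Nothing here suggests coinfection with divergent strains or demonstrates positive selection. Report the variants reproduced in duplicate extractions, and note that rarer alleles and poorly covered samples remain unresolved.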